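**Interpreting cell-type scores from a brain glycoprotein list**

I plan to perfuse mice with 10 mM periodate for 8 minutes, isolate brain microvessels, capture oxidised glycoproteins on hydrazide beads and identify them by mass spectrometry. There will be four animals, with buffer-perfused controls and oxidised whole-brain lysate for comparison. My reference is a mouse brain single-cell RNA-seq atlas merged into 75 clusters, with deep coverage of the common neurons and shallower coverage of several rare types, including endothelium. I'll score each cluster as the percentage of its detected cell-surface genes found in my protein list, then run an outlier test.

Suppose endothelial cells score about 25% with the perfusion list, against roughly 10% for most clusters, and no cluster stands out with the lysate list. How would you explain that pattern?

Your score treats each cluster's detected genes as a comparable sample of its surface repertoire. That suits evenly sequenced populations, which this atlas does not provide. Shallow clusters retain mainly abundant transcripts, whose proteins are also easier to find by mass spectrometry, so endothelium could score highly just because its denominator lacks the difficult genes.

To explain your result, though, that bias would have to inflate the score about 2.5-fold. It should then also lift the other shallow clusters, and should show with the lysate list, which likewise favours abundant, widely expressed proteins. A neuron-rich lysate could mask some inflation, but with no cluster standing out there and endothelium distinctive after perfusion, depth is unlikely to be the main cause. Downsampling the clusters to equal depth would show how much it contributes.

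The other consideration is that your preparations differ in both oxidation route and microvessel isolation. Isolation alone enriches endothelium, so whole-brain lysate cannot tell you how well periodate stayed within the lumen. Pericytes and astrocyte endfeet accompany the vessels, making their scores useful indicators of leakage.

I would read the pattern as real enrichment of endothelial glycoproteins, as expected when periodate meets endothelium first and you then collect the vessels, provided those proteins are scarce in the buffer-perfused controls. The 25% is a depth-dependent overlap score and does not measure purity. If you also want to claim luminal selectivity, compare against microvessels lysed and oxidised after isolation, where mural and basement membrane proteins should become more prominent.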